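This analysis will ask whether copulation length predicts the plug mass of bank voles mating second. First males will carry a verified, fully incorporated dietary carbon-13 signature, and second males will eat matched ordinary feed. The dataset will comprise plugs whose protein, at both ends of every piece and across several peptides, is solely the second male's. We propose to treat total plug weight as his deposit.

Each plug's full mass will be assigned to the second male, with pieces summed where necessary. Such assignment fails when first-male material persists, producing a mixed plug that can look like any other. Here, however, the protein evidence establishes a single contributor for every plug in the dataset, including at the cervical end. No mass needs to be set to missing or replaced by a gland-based index. We will therefore regress the directly weighed masses of these plugs on the second male's copulation length.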